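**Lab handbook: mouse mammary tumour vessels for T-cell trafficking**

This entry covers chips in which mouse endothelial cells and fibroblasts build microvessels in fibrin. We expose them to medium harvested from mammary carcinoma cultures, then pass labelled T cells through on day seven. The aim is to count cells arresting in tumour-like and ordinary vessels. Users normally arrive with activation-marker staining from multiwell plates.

1. Plan on one-third harvested medium, even if plates favour more. Half or above can strengthen markers while leaving vessels too deformed for dependable T-cell delivery.
2. Harvest 20 mL from about a million carcinoma cells after five days, and spin it to exclude debris.
3. Discontinue added VEGF and FGF in all chips at 24 hours, because the recommended fraction assumes this timing.
4. Begin dosing at 48 hours. Make the fresh two-thirds with other supplements at 1.5-fold strength to offset dilution.
5. Re-establish a 10 mm head daily, alternating direction, to sustain interstitial flow. Feed every two days, or daily for tiny reservoirs.
6. Test with 70 kDa dextran before loading T cells. Dilute further if it cannot cross or the gel detaches, but tolerate some day-five fragmentation.
7. Qualify new batches by on-chip perfusion and shape, including lower fractions and a cell-free medium control. The limit derives qualitatively from one colorectal line and may differ here.
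8. During qualification, also try retaining both growth factors, with and without tumour medium, because some labs' ordinary networks perfuse well with them.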